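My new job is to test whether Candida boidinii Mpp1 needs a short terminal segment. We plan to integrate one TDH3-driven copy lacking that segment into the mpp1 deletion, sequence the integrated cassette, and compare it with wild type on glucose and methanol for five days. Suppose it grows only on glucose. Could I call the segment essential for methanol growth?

A stray cloning mutation is the standard objection, and sequencing will cover it. But the comparison changes the protein's supply as well as its structure. A regulator deprived of its normal induction can become too scarce to work, which looks just like loss of function.

Wild type will boost Mpp1 on methanol while my strain's supply declines. I could end up declaring a dispensable segment essential.

So I couldn't make that claim. Even full-length MPP1, as one TDH3-driven copy, gives weak target expression and no methanol growth in this yeast. Three copies give only slow growth with persistent formaldehyde, and I can't count on extra copies to restore concentration responsiveness. I'll compare full-length and shortened versions as single copies under the native promoter. If we retain TDH3, I'll first titrate the full-length gene against induced native transcript levels, following formaldehyde alongside growth, and test the truncation only at a dosage where the intact protein works.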